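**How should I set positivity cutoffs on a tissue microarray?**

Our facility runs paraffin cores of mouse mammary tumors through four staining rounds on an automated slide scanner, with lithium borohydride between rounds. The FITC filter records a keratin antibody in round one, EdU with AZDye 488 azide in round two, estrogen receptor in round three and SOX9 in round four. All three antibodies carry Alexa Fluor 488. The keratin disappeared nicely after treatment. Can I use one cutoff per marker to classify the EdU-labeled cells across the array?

The thing to notice is that two nuclear markers follow EdU through the same filter. Losing keratin only proves that an antibody conjugate bleaches. Clicked AZDye 488 survives repeated borohydride treatments in mouse paraffin tissue, and a scanner will collect that light just as any microscope does. Labeled nuclei can therefore pass both cutoffs without containing either protein. Round one is unaffected.

On a fresh array section, run all three antibodies before the click. After imaging each, apply 1 mg/mL lithium borohydride for 15 minutes and rescan at the next round's settings to verify clearance. Develop EdU last, since prior borohydride does not noticeably compromise it. Alternatively, keep your order and move rounds three and four to well-separated channels.

How much EdU fluorescence survives has not been quantified. To see its effect on your scanner, put an adjacent section through the original schedule without the last two antibodies, then count the share of EdU nuclei exceeding each cutoff. Leave existing double-positive calls out of your results unless controls show that the EdU signal cleared.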